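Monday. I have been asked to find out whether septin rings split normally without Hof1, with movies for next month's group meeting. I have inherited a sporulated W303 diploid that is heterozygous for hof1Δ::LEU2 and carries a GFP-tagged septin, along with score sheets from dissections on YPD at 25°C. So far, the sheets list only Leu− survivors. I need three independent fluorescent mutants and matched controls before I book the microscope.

First I must move the dissections onto synthetic complete plates. In W303, hof1Δ spores die on YPD at 25°C, but most grow on synthetic glucose at that very temperature. Pulling more tetrads on rich agar would just give me more controls, and cooling it would save only some mutants.

Today I'll pour a litre: 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements. I'll check the mix for leucine, adenine, uracil, tryptophan and histidine. I want no selection, since the wild-type sisters are my controls.

Then I'll do my normal digest, dissect onto the new plates and leave them at 25°C. I should budget four to seven days and go by how the little colonies look.

After scoring, I'll divide Leu+ by Leu− colonies and hope for about one. If it's poor, I'll spread tetrads from this sporulation over rich and synthetic plates, at 25°C and cooler, and continue with whichever recovers best. The mechanism is unknown and the evidence is narrow, so my own counts matter.

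My likeliest slip is starting a YPD overnight out of habit. Scoring, patches, crosses and freezer cultures all have to stay on synthetic medium at 25°C. I'll freeze several small GFP-positive mutants from different tetrads right away, with their sisters. A big, healthy mutant is tempting, but I could end up filming a suppressor.

The medium also affects what the movies mean. Splitting can look normal in synthetic medium even at 30°C, so that alone can't answer the question. I'll grow mutants and sisters in synthetic at 25°C, divide each culture, and image after brief shifts to 30°C in each medium. In rich medium I should expect chains and lysis within an hour or two, so I'll start filming early and score dying cells separately. My conclusion will state both medium and temperature.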